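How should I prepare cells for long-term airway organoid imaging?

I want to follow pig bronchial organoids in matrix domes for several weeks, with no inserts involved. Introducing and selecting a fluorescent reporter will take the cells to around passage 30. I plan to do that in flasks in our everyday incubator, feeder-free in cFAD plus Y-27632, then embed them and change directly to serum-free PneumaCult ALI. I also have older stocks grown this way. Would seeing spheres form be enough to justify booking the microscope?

Sphere formation is not enough. After that much expansion at ambient oxygen, pig airway cells can assemble into organoids that subsequently fall apart. It is the same problem that destroys their monolayers on inserts, and the flasks give no warning of it. How it arises is unknown, but it is carried over from expansion. Putting the domes in low oxygen or adding Y-27632 to them will not repair it.

For the new reporter line, proceed as follows.

1. Keep the cells in a tri-gas incubator at 2% O₂, 5% CO₂ and 37 °C from isolation onward, including throughout selection. This is the change that matters most, and it hardly affects growth rate.
2. Coat flasks with 10 µg/cm² collagen I. Feed with cFAD, made from DMEM and F12 at 75:25 with 10% fetal bovine serum and the cFAD supplements, and add 10 µM Y-27632.
3. Freeze a reserve at around passage 2.
4. Once the cells are embedded, differentiate them at ambient oxygen with 10 µM Y-27632. This gives lasting organoids. They also survive without the inhibitor, although monolayers generally need it to avoid gaps.
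5. Run a pilot at the final passage for the full length of your imaging experiment. Allow for less mucin than you would see in young cultures.

Your older stocks deserve a test before you replace them. Differentiate them next to early cells from the same animal, at ambient oxygen, with and without inhibitor. Borrow a few inserts for this so that you can follow resistance and detachment for 21 days. Keep the stocks if they hold and make cilia and mucins, go back to early vials if only the late cells fail, and examine your differentiation procedure if both fail.

Start the reporter line at 2% O₂, and book the microscope once its pilot organoids have lasted.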